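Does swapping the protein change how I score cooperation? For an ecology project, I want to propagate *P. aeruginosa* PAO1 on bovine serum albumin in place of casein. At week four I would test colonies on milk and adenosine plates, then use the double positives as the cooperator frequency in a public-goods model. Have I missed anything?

Your double positives might include cheaters. On casein, rpoS mutants pass both tests, grow poorly alone for want of the aminopeptidase PaAP, and beat cooperators when rare. My own view is that they win by borrowing PaAP while skipping the bill for the RpoS regulon. Whether albumin favours them too is something to find out before fitting your model.

Take about 90 halo-positive colonies from week four. Patch them, the ancestor and its rpoS null onto ammonium-free M9 with 0.5% N-acetyl-L-glutamate and 0.5% sodium pyruvate. After 24 hours at 37°C, suspect RpoS loss wherever growth is faint or absent.

Sequence the gene in several suspects, then grow each on albumin alone and at 1:99 with a psdR-matched cooperator. Run a few isolates that passed everything in parallel. A cheater does badly alone but outpaces its partner.

Provided your two control strains differ on the new plate, keep it and remove its failures from your cooperator frequency. If they don't, base that frequency on rpoS sequencing and solo growth on albumin.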